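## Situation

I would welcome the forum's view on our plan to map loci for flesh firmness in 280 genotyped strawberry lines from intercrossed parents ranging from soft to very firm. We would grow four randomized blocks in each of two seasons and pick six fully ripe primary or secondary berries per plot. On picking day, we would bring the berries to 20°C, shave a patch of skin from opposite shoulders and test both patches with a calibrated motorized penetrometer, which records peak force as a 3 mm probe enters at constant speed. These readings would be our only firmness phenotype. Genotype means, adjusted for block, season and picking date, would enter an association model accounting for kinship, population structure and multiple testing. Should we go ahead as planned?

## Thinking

Each value entering the association model is an adjusted mean of peak forces. For it to represent inherited flesh firmness, comparable berries must be picked, the probe must meet flesh, and environmental differences must average out or be removed.

Peak force on an intact berry could largely reflect skin rupture, which can vary independently of the tissue beneath. Here the skin is shaved away, so that objection fails. Temperature, storage and loading rate also change force without any genetic difference, but testing on picking day at 20°C with a calibrated motorized probe covers all three.

Berry anatomy could intrude if the probe reached the core or a cavity. A 3 mm probe at the shoulders of large primary or secondary fruit is well suited to sampling the cortex, and opposite patches average out differences between sides. Firmness may correlate genetically with fruit size, but flesh that is softer because its cells are larger is still softer flesh.

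Ripeness is a more plausible concern, since strawberries soften quickly and lines differ in colour and harvest time. However, picking is restricted to a defined stage and fruit order, date is in the model, and each line contributes 48 berries across eight plots and two seasons. Some error in judging ripeness will remain, with nothing stated to suggest that it rivals the range from soft to very firm.

Firm lines could also share ancestry and therefore irrelevant markers, which the kinship and structure terms address. A panel of 280 will probably miss small effects, but that limits discovery without invalidating the loci found. Finally, a single phenotype would be inadequate for claims about shelf life or overall eating texture, whereas resistance of exposed flesh to penetration is a direct measure of the stated trait.

None of these objections warrants another measurement or a change of design, and confidence in the approach is high. The mapping should go ahead as planned.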